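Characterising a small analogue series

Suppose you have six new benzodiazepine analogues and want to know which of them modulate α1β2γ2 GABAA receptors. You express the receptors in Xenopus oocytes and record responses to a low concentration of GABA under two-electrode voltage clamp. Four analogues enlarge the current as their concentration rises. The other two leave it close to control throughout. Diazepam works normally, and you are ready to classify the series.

The two flat curves need further work. Potentiation at the classical benzodiazepine site can be offset by inhibition elsewhere, so block that site with flumazenil and see what remains.

Run both compounds from roughly 1 to 3000 nM, with and without 3 µM flumazenil. Use GABA near EC10, pre-apply the drugs, and confirm that flumazenil abolishes diazepam potentiation. Calculate two ratios, correcting each for rundown against time-matched controls:

A = I(GABA + compound) / I(GABA)

B = I(GABA + flumazenil + compound) / I(GABA + flumazenil)

Collect at least four independent experiments. Accept inhibition if B falls with concentration and its plateau's confidence interval excludes 1. With A flat, report no net modulation alone, with unmasked inhibition consistent with opposing actions. If both curves are flat, test for silent binding by diazepam competition.

Screen the four potentiators with flumazenil near their EC50 and EC80, expanding to full curves if activity remains.

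Suspect cancellation particularly in 4′-halogenated analogues. Evidence for it is limited, so check in receptors lacking a functional benzodiazepine site, where inhibition should appear without flumazenil.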